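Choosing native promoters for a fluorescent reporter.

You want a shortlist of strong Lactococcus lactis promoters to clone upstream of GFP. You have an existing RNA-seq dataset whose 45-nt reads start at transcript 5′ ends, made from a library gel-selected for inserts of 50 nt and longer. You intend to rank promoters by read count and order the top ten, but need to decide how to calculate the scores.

A gel-selected library can contain many inserts far below the intended size, with around half its reads entering the 3′ adapter. This can distort a ranking in two ways. Raw end-to-end alignment undercounts promoters with short products, while recovering and pooling everything can favor promoters that make little long RNA.

To diagnose the problem, search for the actual adapter, including any custom primer tail. If it is scarce and nearly all reads align intact, score them directly.

Otherwise, cut off the adapter, keep the 5′ ends intact and realign. Place the leftovers using successively shorter exact 5′ prefixes, going no lower than about 14–16 nt. Give each promoter separate strand-specific scores for full-length reads, short inserts confirmed by adapter, and other recovered prefixes. Break the short class down by length.

For the reporter, favor promoters well supported by uniquely mapped long inserts, and flag those dominated by very short ones. These might reflect abortive transcription, but that reading is uncertain because short matches can be spurious and random priming can shorten inserts. Measure fluorescence to settle doubtful candidates.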